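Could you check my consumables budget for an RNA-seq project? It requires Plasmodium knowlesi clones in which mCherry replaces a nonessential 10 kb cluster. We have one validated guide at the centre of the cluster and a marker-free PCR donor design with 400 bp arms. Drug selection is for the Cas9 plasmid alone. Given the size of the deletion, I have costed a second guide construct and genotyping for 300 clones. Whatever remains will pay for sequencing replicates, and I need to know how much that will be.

You can probably move most of that money to sequencing if you extend both arms to at least 800 bp. In P. knowlesi, the edited share of survivors declines only gradually with distance from the cut, and longer arms restore much of it. At 5 kb per side, doubling your arms should lift it from around 15% to around half. Budget for new primers, your existing guide and 8-12 clones. These estimates have limited backing, so count mCherry-positive parasites after recovery, at two to three weeks, before releasing the screening funds.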